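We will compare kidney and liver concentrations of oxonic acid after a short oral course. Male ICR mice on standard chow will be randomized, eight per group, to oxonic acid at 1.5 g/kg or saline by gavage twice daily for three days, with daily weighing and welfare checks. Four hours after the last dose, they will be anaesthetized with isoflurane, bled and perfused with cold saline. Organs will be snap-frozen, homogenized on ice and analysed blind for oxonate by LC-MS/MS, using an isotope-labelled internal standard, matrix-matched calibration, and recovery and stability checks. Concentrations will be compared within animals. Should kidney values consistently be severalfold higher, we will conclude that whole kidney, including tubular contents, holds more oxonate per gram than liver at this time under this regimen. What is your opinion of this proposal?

An organ homogenate yields oxonate from cells, interstitial fluid, residual blood and, in the kidney, forming urine. Tubular fluid is the most obvious source of a high kidney value, because a small polar compound can be concentrated there and vascular perfusion will not reliably remove it. You could see a severalfold excess without any preferential uptake into renal cells. That would undermine a claim about cellular accumulation, but your conclusion explicitly includes tubular contents.

Oxonate also inhibits uricase, and at this dose the resulting urate load could obstruct tubules or impair filtration, increasing renal retention. That would matter if you extrapolated to lower doses or healthy kidneys. Here it would be part of what the regimen does, and your daily checks provide a way to catch overt illness. Likewise, continuing absorption from the gut could make the ratio change with time, but you are claiming only the four-hour value.

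Analytically, kidney and liver extracts may suppress ionization differently, and oxonate could degrade or be extracted unequally, making liver look falsely low. The labelled internal standard, matrix-matched calibration, and recovery and stability checks address those possibilities directly. An endogenous compound sharing the mass transition, or oxonate formed by oxidation of purine breakdown products, should show up in the saline animals. Treated kidneys may contain more urate than those controls, but trace conversion on ice is unlikely to rival the drug delivered by gram-per-kilogram dosing. Perfusion could wash some oxonate out of either organ, although cold saline slows transport, and omitting it would leave unequal amounts of blood behind. It might shift the exact ratio, but seems unlikely to create a consistent severalfold difference.

I would go ahead as planned. The remaining risks mostly concern mechanism or generalization, and you are claiming neither. If kidney values are consistently severalfold higher within animals, I would be quite confident that whole kidney, including tubular contents, holds more oxonate per gram than liver at this time under this regimen.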